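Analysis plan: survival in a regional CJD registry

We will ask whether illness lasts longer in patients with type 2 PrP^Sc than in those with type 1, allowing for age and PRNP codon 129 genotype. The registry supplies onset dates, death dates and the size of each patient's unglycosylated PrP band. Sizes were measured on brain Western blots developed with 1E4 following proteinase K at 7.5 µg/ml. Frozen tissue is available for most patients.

The grouping variable must be established before any survival model is fitted. Recoding the recorded 19 kDa values as type 2 is unsafe, because gentle proteolysis with 1E4 detection can yield that size from type 1 brain and from protease-sensitive abnormal PrP. Putting such patients in the type 2 group could hide or distort a survival difference.

First, retest all available tissue, blind to illness duration. Expose equal aliquots to 0, 5, 10, 25, 50 and 100 µg/ml enzyme for 60 minutes at 37 °C. Carry type 1, type 2 and non-CJD references through each batch, and develop duplicate blots with 1E4 and 3F4.

Second, define each batch's valid range as the doses where those references show 21 kDa, 19 kDa and no signal, respectively. Expect it to begin around 50 µg/ml, although it may vary with enzyme activity, buffer and loading.

Third, code patients within that range alone. Type 2 requires a retained 19 kDa band that 3F4 also detects. Type 1 requires a retained 21 kDa band, regardless of any smaller band at weaker doses. Retention of both is coded separately as a suspected mixture.

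Fourth, set aside samples that lose signal around 25 µg/ml and show nothing with 3F4. Refer them for full PRNP sequencing and immunohistochemistry against non-CJD tissue, since they may contain protease-sensitive PrP^Sc. Flag any five-rung 1E4 ladder as possible variably protease-sensitive prionopathy.

Fifth, treat type as missing for patients without tissue. Preserve their band sizes and assay conditions, but give them no provisional category.

Finally, compare confirmed types using Kaplan–Meier curves and Cox regression adjusted for age and genotype, and describe the excluded patients. Support for the misleading band comes from a single laboratory and provides no error rate for a statistical correction. Tabulate the original sizes against the final types to learn whether it affected this registry.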